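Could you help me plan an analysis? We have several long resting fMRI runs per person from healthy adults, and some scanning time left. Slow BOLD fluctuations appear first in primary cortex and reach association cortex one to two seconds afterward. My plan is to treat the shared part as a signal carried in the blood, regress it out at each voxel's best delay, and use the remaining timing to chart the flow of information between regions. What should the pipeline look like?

The step I would change is treating the remaining timing as neural. Those regional delays probably owe more to how quickly local vessels respond than to when blood arrives. A slowly responding region is late for whatever drives it, including its own network's activity. Even a voxelwise shifted regression therefore leaves similar delays behind.

Begin with a global lag map from unregressed data. Band-pass at 0.01–0.1 Hz, interpolate to roughly 0.2 seconds, and take the gray matter average as the reference. A voxel's lag is the τ, searched over ±6 seconds, giving the largest corr[voxel(t+τ), reference(t)]. Require a peak above roughly 0.3, and confirm that threshold with a null that respects your autocorrelation and run length, or noise may supply convincing routes.

Next, use the spare time for a synchronous input. Present a wide-field reversing checkerboard in cycles of 6 seconds on and 24 off, and compute lags relative to the mean of the activated cortex. Visual neural latencies differ by less than 0.1 seconds, so they cannot explain second-long spreads.

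Then separate local networks from the resting runs by spatial followed by temporal independent component analysis, and compute lags relative to each network's time course. Small networks may cover too little lag to tell you much.

Center every map, correlate it with the global one in the voxels they share, and test Fisher-transformed coefficients across people. Be wary of composites, since aligning network offsets to the global map inflates agreement. Published results conflict and direct support is narrow, so let these comparisons decide whether the explanation fits your data.

If they agree, describe the lags as most likely hemodynamic response differences. Before charting information flow, replace each voxel's series with voxel(t+τ), using its global lag, and see what ordering survives. This correction is approximate, because the global signal may itself have neural sources.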